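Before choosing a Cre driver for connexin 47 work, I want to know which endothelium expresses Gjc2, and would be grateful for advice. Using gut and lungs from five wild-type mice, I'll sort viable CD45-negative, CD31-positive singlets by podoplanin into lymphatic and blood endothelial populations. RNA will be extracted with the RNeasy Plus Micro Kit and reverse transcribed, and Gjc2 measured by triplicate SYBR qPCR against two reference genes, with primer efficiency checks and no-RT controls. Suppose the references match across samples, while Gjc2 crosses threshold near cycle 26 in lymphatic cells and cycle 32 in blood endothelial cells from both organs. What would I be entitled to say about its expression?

Let's start with the gap. With matched references and efficient primers, six cycles means roughly 64-fold more Gjc2 RNA in the lymphatic fraction, and we see it in both organs.

Could imperfect sorting have produced that? Mixing the two endothelial populations would pull their values together, so it would make us underestimate the enrichment. To assign expression to the wrong cell type, we would need a Gjc2-rich contaminant that selectively enters the lymphatic gate in both gut and lung, despite CD31 selection and singlet gating. That is unlikely. Mixing does matter for the weak signal, though, because about 1.6% lymphatic RNA in the blood endothelial sample would explain all of it. Measuring Prox1 in both fractions would help us judge that.

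We should also consider genomic DNA, since the Gjc2 coding sequence lies in one exon. The kit removes genomic DNA and we have no-RT controls, so provided those are clean and the melt curves show the right product, this is covered.

Finally, we are measuring population averages. Connexin 47 is associated with valve endothelium, so a minority of lymphatic cells could supply much of the signal, and a rare blood endothelial subset could be diluted almost out of sight. That limits claims about individual cells without changing the comparison.

We can say that Gjc2 mRNA is strongly enriched, roughly 60-fold, in lymphatic over blood endothelium in mouse gut and lung, with blood endothelial expression low or possibly absent. We cannot yet extend that to protein, every lymphatic cell or other vascular beds, particularly venous valves. For these organs, the result supports a lymphatic driver such as Prox1-CreERT2.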